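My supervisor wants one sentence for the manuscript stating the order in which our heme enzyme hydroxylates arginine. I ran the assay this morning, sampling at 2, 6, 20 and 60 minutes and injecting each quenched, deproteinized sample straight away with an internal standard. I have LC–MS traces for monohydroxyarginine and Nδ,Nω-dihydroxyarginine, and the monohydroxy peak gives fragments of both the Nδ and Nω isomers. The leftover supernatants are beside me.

Those leftovers are the experiment I still need. It would be easy to write that either nitrogen can react first, but a compound with one hydroxyl may descend from the compound with two. Dihydroxyarginine can make that backward step by itself, and only a sample that already contains it can show me.

I will cap the vials, keep them at room temperature and measure them again tonight, tomorrow and next week, normalizing to the standard. The combined peak cannot tell me which isomer changes, so I need diagnostic fragments checked with authentic compounds. Growth that accompanies the loss of dihydroxyarginine marks a nonenzymatic route.

Would that route be fast enough to matter this morning? I cannot assume so, as the kinetics are barely characterized. With calibrated concentrations, I will fit the dihydroxy decay to D(t) = D₀exp(−kt) and take f as isomer gained over D lost. Then I will compare f·k·∫D dt, covering incubation and handling, with each fresh isomer level. A clear surplus suggests another source. The sentence can wait for that comparison and for a test of each isomer as substrate.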